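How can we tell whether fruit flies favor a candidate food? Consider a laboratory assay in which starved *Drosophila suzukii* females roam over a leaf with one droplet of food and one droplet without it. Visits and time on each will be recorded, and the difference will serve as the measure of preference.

The measured difference is the response to food minus the response to the blank, so it depends on both droplets. Blanks differ greatly: beside water, plain agar collects at least fivefold the visits and more than tenfold the time. A small difference could therefore reflect either dull food or an engaging blank.

To examine this, test food against agar, food against continually replenished water, and the two blanks against each other, in about eight arenas each. Retain water if the blanks behave similarly, and present both results if they lead to different conclusions.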